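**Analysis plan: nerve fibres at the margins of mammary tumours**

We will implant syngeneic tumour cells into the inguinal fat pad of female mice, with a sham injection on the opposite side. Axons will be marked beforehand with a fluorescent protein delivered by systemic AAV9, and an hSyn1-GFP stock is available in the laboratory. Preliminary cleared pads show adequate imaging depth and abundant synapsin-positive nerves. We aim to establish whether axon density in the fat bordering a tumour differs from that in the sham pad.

A viral reporter shows only the axons in which its promoter fragment works, and native synapsin does not predict where hSyn1 will work. In inguinal fat, systemic AAV9-hSyn1 can fail to mark fibres containing tyrosine hydroxylase (TH) or CGRP, even after anti-GFP staining. Our existing stock could therefore hide a change in either population.

**Vector.** We will use AAV9-EF1α-GFP, at 1e12 vector genomes per mouse by the retro-orbital route, and allow four weeks before implantation. EF1α marks both populations, and its non-neuronal signal is lower than that of CAG. This choice matters more than any later image processing.

**Pilot.** The basis for this preference is qualitative, results from different laboratories conflict, and equal labelling between sexes has not been established. Tumour-bearing tissue may also behave differently. We will therefore compare EF1α with our hSyn1 stock in a few females, examining both pads.

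**Staining.** Whole mounts will be co-stained for GFP, TH and CGRP. Saline-injected animals will define autofluorescence.

**Acceptance.** For each marker, coverage will equal the marker-positive axon length that also carries GFP, divided by the total marker-positive axon length. We will calculate it separately for bundles, perivascular fibres and parenchyma. Vectors will be ranked on coverage, then on background. If either class is absent, we will revisit the promoter or capsid, with PHP.S as the first alternative capsid.

**Endpoint.** A blinded analyst will measure axon length per volume in a fixed-width band around the tumour and in a matched sham region. Areas obscured by fluorescent cells will be excluded from both length and volume. Pads will be compared as pairs within mice.

**Interpretation.** Coverage will accompany every density estimate, so that altered labelling is not mistaken for altered innervation. TH-positive fibres will not be assumed to be sympathetic, since some are sensory.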